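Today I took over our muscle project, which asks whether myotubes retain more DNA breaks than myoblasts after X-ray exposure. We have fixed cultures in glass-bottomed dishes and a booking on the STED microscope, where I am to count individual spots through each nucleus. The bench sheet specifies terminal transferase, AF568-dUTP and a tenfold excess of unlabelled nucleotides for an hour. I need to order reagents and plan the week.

The tenfold excess of unlabelled nucleotides stands out, because it is competing with a bulky dye substrate in an assay that counts single breaks. The transferase is thought to use the natural substrates far more quickly. Some tails could therefore finish the hour carrying no AF568, and STED cannot resolve something that emits nothing. Changing microscopes does not change this chemistry.

I'll order enough AF568-dUTP to run it at 50 µM against 10 µM total dNTPs, with roughly 4 µL of kit enzyme per 100 µL of buffered mix. Labelling becomes an overnight step of 12 hours at 37 °C, with the dishes kept dark and thoroughly humid. Next morning I'll rinse three times with PBS and block for half an hour before adding antibodies.

The competition explanation is an inference, and the shortfall is unknown, so I cannot simply apply a correction factor. Spare dishes given the same dose will cover a range of reaction lengths and dNTP concentrations. I'll settle where net spot numbers stop climbing, provided enzyme-free dishes show little signal.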